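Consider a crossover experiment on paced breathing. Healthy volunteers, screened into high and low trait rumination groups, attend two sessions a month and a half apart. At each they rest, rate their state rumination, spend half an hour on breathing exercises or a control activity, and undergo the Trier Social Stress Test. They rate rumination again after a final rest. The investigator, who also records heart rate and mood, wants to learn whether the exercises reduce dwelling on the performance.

The essential step is to add a rumination rating immediately before the stressor and to check each session against both baselines. The resting rating remains necessary because it matches the conditions of the final one.

With the early baseline alone, a second session can mislead. Reliable increases may dwindle to a few percent although heart rate and negative mood still rise. Roughly one high ruminator in three may show a reliable decrease, but the decline can precede the stressor and mask a response.

For each baseline, compute the reliable change index, (post − pre) / (SD × √(2 × (1 − r))), from the baseline standard deviation and the scale's reliability r. Hold the denominator constant across sessions. Within each session and trait group, classify people as increased (above 1.96), decreased (below −1.96) or unchanged.

When both comparisons give increases near the chance rate of 2.5% and no mean rise, that session reveals little about prevention, however well it was counterbalanced. Parallel groups with one exposure are therefore preferable. The supporting evidence is narrow, so pilot both exposures for patients, longer intervals or altered stressors.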